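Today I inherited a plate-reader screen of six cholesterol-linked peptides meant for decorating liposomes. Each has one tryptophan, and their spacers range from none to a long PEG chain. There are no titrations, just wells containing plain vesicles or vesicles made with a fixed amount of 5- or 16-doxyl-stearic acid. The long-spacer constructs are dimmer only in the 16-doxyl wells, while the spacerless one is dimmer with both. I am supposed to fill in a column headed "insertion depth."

Ranking by the stronger quencher would send the long-spacer tryptophans to the middle of the membrane. I don't trust that, since a residue down there should generally respond in both sets of wells. An exposed one can respond to 16-doxyl alone, probably because that label swings up to the surface. Using plates doesn't change this, so those rows get "depth not determined." The mechanism is unproven, and I should check the probe content of each vesicle batch.

The deciding plate will be an acrylamide series for every construct, in buffer and with plain vesicles, plus untagged peptide. I'll use UV-compatible plates, excite at 290 nm, subtract blanks and correct for acrylamide absorbance. Plotting unquenched over quenched signal against concentration gives I₀/I = 1 + Ksv[Q]. If vesicles leave most of the slope Ksv intact, water still reaches the residue. Protection has to go well beyond any drop in the untagged wells.

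I'll also scan emission from the quencher-free wells. Staying near 350 nm or moving redward favors exposure, while becoming bluer and brighter favors insertion. I must remember that the buffer samples may be aggregated and already partly shielded.

A separate plate has to establish binding, since free peptide would pass both exposure tests. I'll add a range of peptide concentrations [P] to di-8-ANEPPS vesicles, read at 670 nm, and divide the signal excited at 455 nm by that at 525 nm. Normalizing this ratio R to the peptide-free value R₀, I'll fit R/R₀ = 1 + A[P]/(Kd + [P]) for the limiting fractional change A and apparent dissociation constant Kd.

Bound, accessible constructs will be listed with tryptophan at the headgroup surface. The spacerless one may really be buried, with its tryptophan right beside cholesterol. Both probes quench it, so conventional depth analysis is reasonable there if acrylamide and the spectra also support insertion.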